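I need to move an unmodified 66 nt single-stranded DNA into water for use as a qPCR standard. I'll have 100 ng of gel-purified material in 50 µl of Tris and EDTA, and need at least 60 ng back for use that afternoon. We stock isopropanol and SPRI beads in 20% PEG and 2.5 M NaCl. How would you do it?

People often worry about DNA deteriorating in unbuffered water, but you will be using yours within hours.

The exchange does involve capturing a small molecule and discarding the liquid around it, which costs you whatever attaches poorly. For that to matter, a substantial share of your target must remain unbound. Shorter oligos do just that: at 7.5% PEG and 41% isopropanol, almost 90% of a 37-mer is lost. Binding climbs steeply with length, though, and your only target is 66 nt, long enough for nearly complete capture under those conditions.

An ordinary bead cleanup with isopropanol will therefore do. Add 87 µl of your beads and 95 µl of isopropanol, let the DNA bind, and collect it on the magnet. Discard the supernatant, wash, and elute in water.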